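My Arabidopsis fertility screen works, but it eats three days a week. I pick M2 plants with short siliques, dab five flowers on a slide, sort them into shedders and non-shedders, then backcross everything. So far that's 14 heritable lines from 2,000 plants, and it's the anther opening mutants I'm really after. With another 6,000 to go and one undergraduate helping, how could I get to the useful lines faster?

Stop backcrossing everything, and cross only non-shedders that contain viable pollen.

1. Keep selecting for short siliques, but replace the dabs with a hand lens check of two freshly opened flowers around midmorning. Drop shedders, including those with short filaments.
2. Stain intact mature anthers from the remainder with Alexander's stain. Keep plants with plump, magenta pollen inside closed anthers, and drop those with mostly green, collapsed grains. Don't substitute a phloroglucinol lignin stain, since weakly stained anthers can open normally and shed little because their pollen has aborted.
3. Check older flowers to catch delayed opening.
4. Tear open anthers and self by hand. Seed set confirms functional pollen and preserves the mutant.

Run your existing 14 lines through this first. Let the undergraduate handle staggered sowings and the first pass while you stain and cross. Before mapping, test for methyl jasmonate rescue and cross similar mutants for allelism, to flag known pathways and repeat hits.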